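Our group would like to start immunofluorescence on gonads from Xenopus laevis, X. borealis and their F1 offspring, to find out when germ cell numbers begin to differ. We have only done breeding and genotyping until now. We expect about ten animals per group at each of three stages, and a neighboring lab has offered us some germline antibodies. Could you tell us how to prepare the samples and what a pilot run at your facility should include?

I'd start with a small pilot to check that the antibodies work in both species, because weak recognition of the borealis protein could look like germ cell loss. Bring three or four spare animals from each parent species and the F1, covering your youngest and oldest stages. Match by Nieuwkoop and Faber stage and record age too, since hybrids may develop at a different rate. Stages 48 to 50, 54 to 56 and 66 would span early gonads, sexual differentiation and the end of metamorphosis.

Euthanize in buffered MS-222 and save a tail or toe clip for genotyping. Leave the gonads attached to the kidneys, which makes them much easier to find and orient, or fix the opened, gutted trunk of small tadpoles. Fix in MEMFA or 4% paraformaldehyde for two hours at room temperature, then wash in PBS. Sink in 30% sucrose, freeze in OCT and cut 12 to 20 µm serial sections. For the smallest gonads, try whole mounts too, as they allow complete counts.

Ask your neighbors for each antibody's host, immunogen and working protocol. Anti-Ddx4 (Vasa) is the best first choice, ideally with Dazl or Piwil1 as an independent marker. Block in 5% serum with 0.1% Triton, try 1:100 and 1:500 overnight at 4°C, and use far-red secondaries with DAPI, since kidney, blood and yolk autofluoresce at shorter wavelengths. If staining is weak, try citrate retrieval or Dent's fixative.

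For the imaging session, bring no-primary controls for each group and a young laevis ovary as a positive control. We should take 20x overviews and 40x confocal stacks, settle on common settings, and time the counting. Early germ cells have large, pale, often lobed nuclei, so DAPI will help reveal any that the antibody misses.

Before collecting all 90 animals, consider that ten per group leaves only about five of each sex. The laevis dm-w assay won't sex borealis, so you may need other markers and more animals.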